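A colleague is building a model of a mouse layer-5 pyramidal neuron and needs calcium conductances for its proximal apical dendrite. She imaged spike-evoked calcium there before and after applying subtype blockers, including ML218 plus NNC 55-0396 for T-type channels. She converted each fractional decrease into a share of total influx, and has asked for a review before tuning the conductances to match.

Hold off on tuning, because blockers can reshape the spike driving that influx. Here, the T-type pair shrinks it, so losing a third of the calcium doesn't establish substantial T-type conductance. N-type block widens it by removing BK potassium channel activation, raising calcium. Image voltage at the same site under each drug. Where calcium rises or spikes widen early, apply 1 μM iberiotoxin first and calculate 1 − both/iberiotoxin, which describes the broadened spike. Fit shares only for selective blockers that leave the spike unchanged. Findings vary between labs, so check these effects in your preparation.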